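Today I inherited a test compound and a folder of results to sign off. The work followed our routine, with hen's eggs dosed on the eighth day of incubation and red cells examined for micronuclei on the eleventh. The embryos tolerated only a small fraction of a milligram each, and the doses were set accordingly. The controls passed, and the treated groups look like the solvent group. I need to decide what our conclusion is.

I can't call this negative yet. Severe toxicity under 1 mg/egg means the embryos might be dying before the dose gets high enough to form micronuclei. Dosing on three consecutive days is tempting, but isn't known to detect more. I'll dose once, on day 9, and keep the day-11 harvest. Above all, I must redetermine the maximum, exploring beyond tenfold the old one where solubility permits, then test at least three levels with controls. Tolerance may rise two- to tenfold, though the evidence is slim and my survival counts must confirm it.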